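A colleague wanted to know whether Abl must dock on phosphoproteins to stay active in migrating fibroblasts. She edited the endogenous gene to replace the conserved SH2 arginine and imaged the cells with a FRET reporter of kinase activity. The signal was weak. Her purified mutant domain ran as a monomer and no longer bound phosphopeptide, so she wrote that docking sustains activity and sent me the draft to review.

The conclusion is premature. Abl's SH2 domain also activates the kinase by touching it, and an arginine substitution might disturb that surface while leaving a folded monomer. She should record ¹H-¹⁵N HSQC spectra of both ¹⁵N-labelled domains, wild-type and mutant, under identical conditions without peptide. She should then map peaks that vanish or move well beyond background onto the active structure. Changes confined to the pocket support her reading. Changes reaching the kinase contact would not prove it weakened, but would mean this cell line alone cannot establish a need for docking.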